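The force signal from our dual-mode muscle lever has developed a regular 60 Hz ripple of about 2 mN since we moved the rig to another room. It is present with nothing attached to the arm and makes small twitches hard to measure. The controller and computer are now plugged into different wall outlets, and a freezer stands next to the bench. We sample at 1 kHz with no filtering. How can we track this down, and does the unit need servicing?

This is most likely a ground loop created by using two outlets, and the unit is unlikely to need servicing. Plug the controller, computer and acquisition hardware into one grounded power strip, with the freezer on another circuit. Never remove or bypass a safety ground.

Record ten seconds of unloaded baseline now, then compare the 60 Hz amplitude after each change:

1. Try the shared strip first. If some ripple remains, disconnect the stimulator, bath heater, monitor and other accessories one at a time, since any of them can complete a second loop.
2. Switch the freezer off briefly, with its owner's agreement, and remember to restart it. Its compressor can cause both electrical pickup and vibration near 60 Hz. If the ripple disappears, move the freezer or rig. If cushioning the lever's mount reduces it, vibration is the cause, and a heavy plate on isolation feet should help.
3. Check the cables. Keep them short, shielded and away from mains cords and power bricks, and reseat any connectors disturbed by the move. Use differential inputs if your acquisition board offers them.
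4. Replace the force signal with a shorting plug at the acquisition input. Ripple that persists comes from the acquisition side. If it disappears, view the controller's output alone on a battery-powered oscilloscope. A clean trace there points to the connection between the two, which a signal isolator can fix.

Contact the manufacturer if the controller alone still shows ripple in another room, or if the arm buzzes, oscillates or has lost calibration. Ask facilities to test the outlet grounds if several instruments are affected.

For recordings you already have, fit a 60 Hz sine wave to the prestimulus baseline and subtract it. Notch filters can distort twitches, which contain frequencies in that range. Sampling at 1 kHz isn't the cause, although 5 to 10 kHz with a 1 kHz low-pass filter would resolve fast twitches better. Finish by checking calibration with a known weight.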